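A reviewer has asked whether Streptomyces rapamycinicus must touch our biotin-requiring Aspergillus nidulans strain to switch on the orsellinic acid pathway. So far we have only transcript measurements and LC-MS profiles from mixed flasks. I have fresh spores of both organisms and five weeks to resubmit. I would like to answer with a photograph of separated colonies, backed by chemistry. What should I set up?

Build plates on which the fungus has to spread thinly over unfed agar. On uniform minimal medium it becomes so dense that induction hardly shows, and you might give the reviewer the wrong answer. Too little polaramycin B per cell is the probable cause, though direct nutrient effects have not been excluded.

For the base, use agar with only KCl (0.52 g/L), KH₂PO₄ (0.815 g/L) and K₂HPO₄ (1.045 g/L). Omitting carbon and nitrogen here is the part that counts most. Bore a pair of opposing 15 mm wells, and vary their distance among plates, as no optimum is known.

Cast Aspergillus minimal agar with 1% glucose, 10 mM nitrate and your biotin in one well. In the other, cast M79 agar at pH 7.2, which contains glucose (10 g/L), peptone (10 g/L), casamino acids (1 g/L), yeast extract (2 g/L) and NaCl (6 g/L). Seed each plug with 1 µL of spores, using 5 × 10⁶/mL for Aspergillus and 5 × 10⁸/mL for Streptomyces. Leave the bacterium off some plates to check for starvation pigment, and do not enrich the base as a precaution.

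Keep the plates at 30°C for roughly a week. Photograph those where the facing mycelium yellows before the colonies meet while the far edge stays pale. Should the colour be weak, lower the fungal density. The advantage of sparse growth is only a qualitative observation, so include a uniform plate to judge it yourself.

Because fine hyphae can cross a gap unnoticed, repeat with the bacterium enclosed in dialysis tubing, expecting less intense colour.

Finally, divide the agar across both colonies into 1 cm squares. Extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and calculate the rank correlation of absorbance at 400 nm with orsellinic and lecanoric acid measured by LC-MS. Restrict your claim to diffusion on plates.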